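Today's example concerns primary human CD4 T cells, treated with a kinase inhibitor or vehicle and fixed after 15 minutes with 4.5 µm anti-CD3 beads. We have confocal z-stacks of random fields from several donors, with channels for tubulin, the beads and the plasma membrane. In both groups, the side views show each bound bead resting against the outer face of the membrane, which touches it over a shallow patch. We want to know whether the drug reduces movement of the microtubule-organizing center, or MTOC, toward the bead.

Recall when a distance to a bead can fool us. Jurkat cells can engulf anti-CD3 beads efficiently, and primary T cells can take them up as well. Once inside, a bead may be close to the MTOC without any synapse at the cell surface. Where that happens often, we stimulate on a flat surface instead.

Now look at what we were told. We can see the membrane in three dimensions, and the beads are outside it, with shallow contacts, in both groups. These are surface contacts, so the ordinary distance measurement answers our question. Let us carry it out.

First, take every cell touching a single bead in the random fields, with the treatment labels hidden. Do not choose cells by how convincing they look.

Second, find the MTOC as the bright focus where the microtubules converge, and record its x, y and z coordinates. Do the same for the center of the bead. Convert everything to micrometers, remembering that the z-step usually differs from the pixel width.

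Third, calculate the distance. Square the differences in x, y and z, add them, and take the square root.

Fourth, call the cell polarized if that distance is less than 4 µm. The bead's radius is 2.25 µm, so you are asking whether the MTOC has come within 1.75 µm of its surface. Apply the same rule to both groups.

Fifth, divide the number of polarized cells by the number scored, separately for each donor and treatment. Compare drug with vehicle within each donor, since donors are your independent replicates, and give the difference with its confidence interval.

Finally, report the bead size, timing, cutoff and cell counts, and state that no beads were engulfed or deeply wrapped. If the fraction is reliably lower with the drug, you can conclude that it reduces polarization toward the bead at this time point.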